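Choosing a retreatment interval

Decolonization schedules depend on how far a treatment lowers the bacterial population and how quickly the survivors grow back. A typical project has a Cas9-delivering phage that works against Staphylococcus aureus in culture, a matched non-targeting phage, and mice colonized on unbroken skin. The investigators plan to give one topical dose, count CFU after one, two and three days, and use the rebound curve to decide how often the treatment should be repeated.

A rebound curve is informative only if the first dose kills. Phage in plain liquid may produce no dip at all, even at 500 particles per bacterium, because skin dries within a quarter of an hour or so. Adsorption can be complete by then, but making Cas9 and its guide probably requires continued hydration. A flat curve could be misread as rapid regrowth that demands frequent dosing.

Build the curve with a hydrogel vehicle. Begin with one part phage stock to four parts sterile, antimicrobial-free gel, about 50 µL per site, after confirming that phage and strain tolerate it. Spread it over the colonized area and verify that it stays wet as long as killing takes in culture. Add gel or non-absorbent covers to all groups if needed, and sample any covers.

At each time, subtract the targeting group's mean log₁₀ CFU from that of non-targeting phage in gel. Choose an interval only after a clear gap appears. Evidence is slight and confined to freshly colonized skin, so confirm that later doses also kill.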